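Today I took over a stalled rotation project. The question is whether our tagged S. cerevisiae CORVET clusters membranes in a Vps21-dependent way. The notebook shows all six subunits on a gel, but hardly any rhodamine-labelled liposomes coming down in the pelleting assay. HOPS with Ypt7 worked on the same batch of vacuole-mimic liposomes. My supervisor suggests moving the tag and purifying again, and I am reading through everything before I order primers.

The HOPS result makes the protein look guilty, but all it establishes is that the assay can detect clusters. HOPS works on a wide range of Rab-bearing membranes. CORVET also depends on the lipids, and merely having PI3P on the ingredient list is not enough. It takes about 10 mol%, where a conventional vacuole mimic offers 1–2. Remaking liposomes is quicker than recloning, so that comes first.

1. For 2 µmol of total lipid, I will dry down 200 nmol long-chain PI3P and 752 nmol dilinoleoyl PC, the PC having been cut to make room. The rest is 360 nmol dilinoleoyl PE, 360 nmol soy PI, 88 nmol dilinoleoyl PS, 40 nmol dilinoleoyl PA, 160 nmol ergosterol, 20 nmol diacylglycerol and 20 nmol rhodamine-PE.
2. I will check every vial label as I go. Palmitoyl-oleoyl lipids would waste the extra PI3P, and so would reducing the background to dilinoleoyl PC and PE.
3. I will hydrate the film and extrude it at 100 nm.
4. To attach the Rab, I will incubate one prenylated Vps21–GDI per thousand lipids with 1 mM GTP and 20 mM EDTA (30 °C, 30 minutes), then add 25 mM magnesium chloride.
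5. I will combine 100 nM of our existing CORVET with 0.17 mM lipid (27 °C, 10 minutes), running no-Rab and buffer-only samples in parallel.
6. I will take readings before and after spinning (2,500 × g, 5 minutes) and score tethering as 1 − (supernatant reading / pre-spin reading).

If the complete reaction stands clear of both controls, I have my answer and the tag can stay. Otherwise, I should remember that 10 mol% is a loosely established figure that could differ with our vesicle size or Rab loading. I would trade more PC for PI3P, mole for mole, before turning to the construct.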